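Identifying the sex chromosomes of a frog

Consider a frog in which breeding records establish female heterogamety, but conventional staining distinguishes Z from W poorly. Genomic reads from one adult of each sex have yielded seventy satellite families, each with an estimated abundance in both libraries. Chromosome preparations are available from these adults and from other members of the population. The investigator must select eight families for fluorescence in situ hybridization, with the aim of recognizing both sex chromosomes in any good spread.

Divide the panel before ranking anything. At least four places should go to families selected without regard to sex bias. Read counts sum over the genome, so autosomal copies can swamp a prominent W block, and equal amounts at different Z and W positions produce no bias at all.

Fill these places first with satellites known from related frogs' sex chromosomes, then with those sharing a RepeatExplorer supercluster with ribosomal DNA. Complete the group with clear tandem repeats of both high and moderate abundance (about 0.1–0.25% of the genome).

For the other places, calculate library-normalized female/male ratios. Accept values of at least 2 or below 0.75, and families lacking male reads. Work downward by abundance in each direction, retaining strongly female-biased families even below 0.02%, since they may label only W. No ratio proves linkage, because an autosomal polymorphism can produce a megabase excess.

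These proportions rest on few species. Test every probe on several frogs of each sex, including those sequenced, recording arm, position, site number and brightness.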